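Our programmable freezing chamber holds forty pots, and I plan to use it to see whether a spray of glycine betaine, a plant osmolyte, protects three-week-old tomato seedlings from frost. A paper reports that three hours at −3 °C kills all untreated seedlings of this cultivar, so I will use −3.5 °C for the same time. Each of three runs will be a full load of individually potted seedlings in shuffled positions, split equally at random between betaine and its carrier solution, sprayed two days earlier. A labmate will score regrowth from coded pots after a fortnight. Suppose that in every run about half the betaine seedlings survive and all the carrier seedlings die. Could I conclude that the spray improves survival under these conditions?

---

At −3.5 °C, water in a seedling can remain supercooled for hours, and tomato tissue dies mainly once ice forms. Some plants could therefore survive simply because they never froze. But chance escapes would fall in both groups. With twenty seedlings per group and ten survivors, the probability that all ten land in the betaine group by luck is about one in 4,600, and this would have happened three times. If betaine itself makes ice less likely to form, that is still improved survival under these conditions.

Forty pots of moist soil also release heat as they cool, so a full chamber may lag behind its programme and develop warm pockets. Shuffled positions and random allocation prevent those pockets from consistently favouring betaine, however, and the death of every carrier seedling would show that each load received a lethal exposure. The comparison rests on those concurrent controls, so it does not matter whether the published temperature transfers exactly to this chamber.

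During the two days after spraying, the plants will be absorbing betaine and may adjust their water content, growth and stress responses. Those changes would be consequences of the treatment, and so possible routes to protection. Wetting and handling are shared with the carrier group. After thawing, injured seedlings can look alive and then collapse, or look dead and resprout, but a fortnight allows either fate to become clear, and coded pots keep expectations out of the scoring.

Finally, I wonder whether complete mortality in the controls hides anything. It leaves unknown how far beyond their limit they were pushed, so it cannot reveal how many degrees of tolerance were gained. It cannot create survivors in the other group, though, and the claim concerns only survival at this exposure.

Yes, with about thirty of sixty surviving against none of sixty, consistently across three runs, I would confidently conclude that the spray improves survival under these conditions. Go ahead as planned.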